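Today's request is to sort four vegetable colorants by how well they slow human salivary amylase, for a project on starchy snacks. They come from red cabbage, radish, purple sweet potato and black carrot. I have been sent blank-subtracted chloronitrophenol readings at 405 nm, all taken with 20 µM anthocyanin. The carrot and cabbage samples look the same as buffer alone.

Absorbance tracks rate faithfully only if the sample leaves the product's signal unchanged. Black carrot preparations, even HPLC-purified ones, can inflate the apparent rate and bury inhibition despite enzyme-free blanks. Labs report mixed findings, and cabbage may be unaffected, so I'll check both nulls.

I'll run every colorant at 20 µM, plus a control, in the calorimeter, injecting enzyme once and recording to completion. Multiplying baseline-corrected power by initial substrate concentration and dividing by total heat gives me the rate. If slowing appears only there, I'll sort the colorants by those rates.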